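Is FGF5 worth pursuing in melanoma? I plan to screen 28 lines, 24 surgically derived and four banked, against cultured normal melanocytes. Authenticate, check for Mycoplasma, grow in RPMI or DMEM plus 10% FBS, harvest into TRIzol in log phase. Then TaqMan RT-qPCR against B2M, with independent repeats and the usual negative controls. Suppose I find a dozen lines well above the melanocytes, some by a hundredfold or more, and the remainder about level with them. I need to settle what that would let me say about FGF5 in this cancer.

Your comparison relies on cultured cells keeping the expression differences they had in the patient, so I first wondered whether culture itself could switch on FGF5. Serum and growth on plastic do alter growth-factor genes, and melanocytes normally need a different, supplemented medium. But sixteen of your melanoma lines would have had the same serum and plastic and stayed level with the melanocytes, so a general culture response does not explain the pattern. Culture would have to induce FGF5 up to a hundredfold in only some lines, or select rare expressing cells. That could happen in individual cases, but a real difference between the melanomas is the likelier explanation for a dozen. Do check that the high lines don't simply sort by RPMI versus DMEM.

The other assumption is that B2M is steady. It works well as a reference in many normal cells, but melanomas can reduce or lose it as they escape immune attack, which would inflate your ratios. A hundredfold difference is nearly seven cycles, however, and a B2M shift that large would be obvious in the raw Ct values at equal RNA input. Ordinary variation of a few fold could move borderline lines, but would not erase the strong ones. A second reference gene would settle those cases. If the melanocyte signal is near the detection limit, treat the exact fold values as approximate.

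You could say that FGF5 mRNA is overexpressed relative to cultured normal melanocytes in a substantial subset of melanoma lines, 12 of 28 or about 43%, in some by a hundredfold or more. That makes it worth pursuing. It does not yet give you the frequency in patients or show that FGF5 drives growth, so I would next look for it in tumour sections, confirm secreted protein, and knock it down in high lines with low lines for comparison.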